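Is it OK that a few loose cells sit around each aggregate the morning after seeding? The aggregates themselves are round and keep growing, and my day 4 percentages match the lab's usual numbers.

Yes, that's normal. Some cells always fail to join the aggregate or die after dissociation, and in a round-bottomed well they settle around it where they're easy to see. Round, growing aggregates and the usual day 4 percentages tell you the cultures are doing well.

Carry on as you are, and don't try to wash the loose cells away, since you're more likely to lose or damage the aggregate. When you harvest, let the aggregates settle in a tube and remove the supernatant, which takes most of the debris with it.

It would only deserve attention if the halo became much heavier and the aggregates stayed small or fell apart. In that case, check viability at seeding, time in the dissociation enzyme and the ROCK inhibitor. A photo from one of these good runs makes a handy reference.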